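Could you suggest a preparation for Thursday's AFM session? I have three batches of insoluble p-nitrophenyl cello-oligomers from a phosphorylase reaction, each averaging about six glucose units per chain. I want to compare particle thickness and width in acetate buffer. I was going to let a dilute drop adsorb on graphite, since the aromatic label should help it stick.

Use freshly cleaved, untreated mica for all three. Graphite tends to give soft, round, poorly tracked features whose plausible height disguises unreliable widths, whereas mica gives rigid sheets.

Spread 60 µL of a 4 mg/mL aqueous suspension over 1 cm² and air-dry for 16 hours, starting Wednesday. Rinse with deionised water, rehydrate in 50 mM sodium acetate, pH 5.0, and tap gently over isolated sheets. Report them as mica-bound, dried and rehydrated. Dilute, never-dried deposition is untested. The support evidence is limited, so confirm that outlines survive rescanning.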